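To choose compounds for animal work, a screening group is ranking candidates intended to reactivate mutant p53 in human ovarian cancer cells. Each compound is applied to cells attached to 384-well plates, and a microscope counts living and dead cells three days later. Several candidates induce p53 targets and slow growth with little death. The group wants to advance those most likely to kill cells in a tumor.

A well registers p53-driven killing only when three things happen: the compound activates p53, the culture allows that activation to end in death, and the dead cell remains to be counted. A low score can reflect failure at any stage, and each stage implies part of the design.

Target induction supports the first. Adding p53-knockout cells tests whether any killing depends on it.

The second matters most here. Monolayers can show arrest alone where a tumor would also show apoptosis, so this screen could discard useful compounds. Retest the candidates on two-day-old colonies embedded in 3:2 Matrigel and medium, beside flat cultures, treating several lines for 72 hours.

The third requires staining without extraction. Use calcein AM and ethidium homodimer, and compute dead / (live + dead) through the gel's depth. Subtract the vehicle value for that format, and favor candidates that raise both this fraction and cleaved caspase-3 in 3D.

The second premise is borrowed from mouse lung tumors and has uneven support elsewhere. Check it with a small paired pilot in your ovarian lines before rescreening everything.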